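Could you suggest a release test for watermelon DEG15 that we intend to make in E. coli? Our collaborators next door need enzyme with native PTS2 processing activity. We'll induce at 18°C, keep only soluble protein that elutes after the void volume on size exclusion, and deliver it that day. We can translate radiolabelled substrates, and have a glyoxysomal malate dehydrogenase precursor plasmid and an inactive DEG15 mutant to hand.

Most people would worry about inclusion bodies, which your purification excludes. Think instead about what a bad batch would do in the test closest to hand. Some cleavage sites are so susceptible that an enzyme needs no special recognition to find them, and then good and bad preparations give identical products.

Your plasmid encodes one of those substrates. Even an unrelated cysteine endopeptidase matures it, as does DEG15 working as a general protease. You could certify useless batches, and a blank mutant lane wouldn't warn you, since it only identifies the enzyme responsible.

Treat malate dehydrogenase cleavage as proof of proteolysis alone, and base release on thiolase and glyoxysomal citrate synthase precursors. Combine 10 µL of each with 10 µL of fresh enzyme at 30°C, for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA. Both must give discrete mature-sized products absent from mutant and buffer lanes. Less processing with chelators strengthens the case. These conditions aren't proven to support native activity, so include plant-derived dimer if you can. Tell your collaborators now that every bacterial batch may fail, even with both cofactors, and withhold any that cuts only malate dehydrogenase.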